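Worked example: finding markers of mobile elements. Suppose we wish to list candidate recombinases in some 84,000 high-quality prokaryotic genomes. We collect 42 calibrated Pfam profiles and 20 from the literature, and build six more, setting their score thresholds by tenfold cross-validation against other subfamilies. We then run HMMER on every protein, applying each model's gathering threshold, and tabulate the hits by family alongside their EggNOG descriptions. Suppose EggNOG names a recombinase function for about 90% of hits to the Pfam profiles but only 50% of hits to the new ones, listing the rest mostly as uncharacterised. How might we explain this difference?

The gap could arise because the new profiles admit false hits or because EggNOG describes their true hits poorly. At roughly 3,500 proteins per genome, the search covers about 300 million sequences, so even a small error rate deserves attention, particularly as the new thresholds were tested against other subfamilies and not against whole proteomes.

If true hits were named 90% of the time and false hits never, a fall to 50% would require about 44% of the new hits to be false. For an illustrative 100,000 hits, that means 44,000 errors. By comparison, a modest threshold of 30 bits would admit very roughly one chance match per billion sequences, or at most a handful here even allowing a substantial margin. Biased composition and shared folds can produce more, but a threshold that rejects related subfamilies will usually reject more distant proteins too. Cross-reaction with another recombinase subfamily would generally still earn a recombinase description, while confusion with familiar enzymes would produce other named functions. Neither fits a remainder that is mostly uncharacterised.

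What runs out much sooner is prior annotation. EggNOG descriptions draw on existing knowledge, including Pfam domains, so the 90% agreement is partly circular. New profiles are built precisely where that knowledge is thin. Descriptions are also inherited across orthologous groups, so a few large unnamed groups, repeated across thousands of genomes, could account for the whole 40-point gap.

The likeliest explanation is therefore that the new profiles detect real but poorly annotated recombinase families. The 50% measures EggNOG's coverage and should not be read as the profiles' precision. The hits can stay on the candidate list, with support sought by checking that representatives of the uncharacterised groups have comparable scores, full domain coverage, conserved catalytic residues and mobile-element neighbours.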